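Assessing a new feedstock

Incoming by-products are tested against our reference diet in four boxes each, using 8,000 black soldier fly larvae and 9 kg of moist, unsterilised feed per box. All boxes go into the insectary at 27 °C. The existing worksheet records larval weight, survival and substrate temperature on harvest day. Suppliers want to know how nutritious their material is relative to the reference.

Substrates generate heat on their own timetables, so boxes that match at harvest may earlier have differed by over 20 °C.

1. Probe every core at least daily from setup, because early peaks pass unseen otherwise.
2. Weigh larval samples daily, to reveal slowing during or after heating.
3. Compare whole temperature curves before crediting nutrition. Where they differ, report feed and rearing conditions jointly, since either could affect weight.
4. Mark harvest-only records "earlier temperatures unknown", because they cannot exclude overheating.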